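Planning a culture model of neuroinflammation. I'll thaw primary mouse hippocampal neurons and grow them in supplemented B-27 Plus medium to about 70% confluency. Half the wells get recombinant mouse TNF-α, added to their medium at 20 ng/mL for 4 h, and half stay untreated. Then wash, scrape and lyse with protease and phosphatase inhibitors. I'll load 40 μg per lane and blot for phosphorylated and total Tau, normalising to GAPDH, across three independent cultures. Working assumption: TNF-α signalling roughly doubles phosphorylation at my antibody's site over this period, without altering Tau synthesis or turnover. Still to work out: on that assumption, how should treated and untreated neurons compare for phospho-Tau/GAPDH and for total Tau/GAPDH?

Phosphorylation changes the state of existing Tau molecules without changing their number. With synthesis and turnover unaltered, the Tau pool stays constant while the fraction modified at the antibody's site roughly doubles. Washing and lysing with phosphatase and protease inhibitors should preserve that difference.

One possible distortion is that TNF-α could kill neurons or alter GAPDH, shifting both ratios. To imitate or cancel a twofold effect, GAPDH would have to change about twofold relative to Tau. Four hours at 20 ng/mL in supplemented medium is unlikely to cause much death or to move such an abundant, long-lived protein that far. Any glia contribute GAPDH with little Tau, but their share should be similar in treated and untreated wells from the same culture.

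Another concern is detection. The total Tau antibody must recognise Tau regardless of phosphorylation, since one such as Tau-1, which prefers a dephosphorylated epitope, could report a false decrease. Ordinary pan-Tau antibodies avoid this, and measuring the whole band cluster accommodates any mobility shift. GAPDH can also saturate at 40 μg per lane, but with equal protein loading this would mainly weaken the correction for small loading errors. A short dilution series would confirm that all three signals are in range.

On the stated assumption, phospho-Tau/GAPDH should be roughly twice as high in treated neurons as in untreated neurons, while total Tau/GAPDH should be about the same. Phospho-Tau/total Tau should therefore also roughly double, which is the most direct expression of the result.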